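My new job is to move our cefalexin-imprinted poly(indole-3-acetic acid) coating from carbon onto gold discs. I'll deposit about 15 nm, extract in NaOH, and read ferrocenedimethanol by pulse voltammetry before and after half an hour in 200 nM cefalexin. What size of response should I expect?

I'm measuring a handicap under very easy conditions, and easy tests let the impaired reach the same limit as the intact. A weak Borrelia mutant can match its parent in immunodeficient mice, probably because both approach a maximum burden.

If ferrocenedimethanol reacts readily through the emptied coating, occupied cavities may scarcely slow it. I suspect I'd see a tiny drop and wrongly blame the gold.

On carbon, extraction leaves this film barely hindering ferrocenedimethanol, while ferricyanide remains restricted and so registers rebinding. Gold needs its own check. I'll run 10 mM ferricyanide at pH 7.4 beside the planned probe, reading bare, coated, extracted and rebound discs. I'll keep whichever stays clearly below bare after extraction and best separates imprinted from non-imprinted films.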